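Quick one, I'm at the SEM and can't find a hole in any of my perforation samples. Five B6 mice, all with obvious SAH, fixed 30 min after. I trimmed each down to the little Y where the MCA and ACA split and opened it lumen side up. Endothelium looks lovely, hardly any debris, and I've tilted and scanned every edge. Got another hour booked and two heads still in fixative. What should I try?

My best bet is that you trimmed the hole away. In B6 mice the filament usually seems to exit well short of that Y, just inside the skull, probably because it fails to follow a sharp bend in the internal carotid. Clean endothelium in five bleeders fits that.

Spend the hour on any offcuts already dried and coated, carotid stumps first, looking for platelets and fibrin. Then flip and recoat one Y, since a plugged slit can be easier to spot from outside.

Don't rush the two heads. Under a dissecting scope, remove the skull base piecemeal, since lifting the brain can tear off the evidence. Cut the carotid flush with the inner opening of its canal, and keep everything through to an MCA stump and the proximal ACA, as the site varies. Photograph any firmly attached clot, leave it on, mount that whole length outside up, and scan from the proximal end. If nothing shows, check the stump in the bone, then serially section the last head after decalcifying.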